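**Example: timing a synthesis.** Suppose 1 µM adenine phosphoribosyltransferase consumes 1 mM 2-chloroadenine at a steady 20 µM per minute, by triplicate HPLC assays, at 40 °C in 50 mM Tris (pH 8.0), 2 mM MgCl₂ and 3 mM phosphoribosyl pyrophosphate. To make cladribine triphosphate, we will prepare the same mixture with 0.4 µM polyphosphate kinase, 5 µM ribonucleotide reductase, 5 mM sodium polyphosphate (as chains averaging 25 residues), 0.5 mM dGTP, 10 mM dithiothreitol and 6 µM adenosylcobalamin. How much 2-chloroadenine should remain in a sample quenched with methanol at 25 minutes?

If I carry the measured rate over, 20 µM per minute for 25 minutes consumes 500 µM and leaves 500 µM. That assumes the transferase experiences the same conditions in both mixtures, so I want to follow what it meets when the synthesis starts.

The enzyme needs phosphoribosyl pyrophosphate as its magnesium complex. In the original assay, 2 mM magnesium is shared mainly with 3 mM of that substrate, so plenty of the complex forms. In the synthesis, the same magnesium meets 5 mM polyphosphate chains of 25 residues, or about 125 mM phosphate units. Polyphosphate binds magnesium strongly, and this amount offers tens of millimolar of binding capacity. Within moments of mixing, I expect most of the magnesium to be on the polymer, leaving the transferase with very little usable substrate. The 0.5 mM dGTP is a minor additional competitor. To preserve the original rate, phosphoribosyl pyrophosphate would have to hold its magnesium against a large excess of a stronger ligand, which is implausible.

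Could the enzyme recover as the minutes pass? The kinase might shorten the chains and remove the nucleotide product, but it also needs magnesium. Even converting all 1 mM of the base to triphosphate would use only about 2 mM of the 125 mM phosphate units, and would make another chelator. The transferase should therefore remain starved until the methanol arrives.

I expect most of the 2-chloroadenine to remain at 25 minutes, roughly 0.9 to 1 mM rather than 0.5 mM, although the exact residual rate needs measuring. I would titrate MgCl₂ into the complete mixture, starting around 10 mM and moving into the tens of millimolar while watching for precipitation, or cut the polyphosphate substantially. Alternatively, I would let the transferase finish before adding polyphosphate with extra magnesium, then set the timing from a fresh HPLC time course.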